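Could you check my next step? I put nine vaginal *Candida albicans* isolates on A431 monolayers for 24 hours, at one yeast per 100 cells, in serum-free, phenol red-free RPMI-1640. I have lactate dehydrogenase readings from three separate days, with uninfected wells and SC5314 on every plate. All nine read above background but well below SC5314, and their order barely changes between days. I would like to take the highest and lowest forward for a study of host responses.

You can go ahead with that choice. Low readings become suspect when clinical isolates are tested in serum-free DMEM, where most make too few hyphae to injure cells even though SC5314 still does. Your infections were in RPMI, which supports their filamentation, and your isolates consistently clear background. Falling well short of that unusually filamentous reference is normal.

1. Convert the readings to relative damage with 100 × (isolate − uninfected)/(SC5314 − uninfected), taking both controls from the isolate's own plate.
2. Average replicate wells within each day, then plot the three daily values for each isolate.
3. Select the highest and lowest isolates, provided the gap between them clearly exceeds the variation between days. Base the choice on these measurements, since the donors' symptoms are an unreliable guide to damage.
4. Keep your present medium, inoculum and timing for the host response work.

You have no reason to repeat the screen under different conditions. Describe the pair as causing higher and lower damage on A431 cells in this assay.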